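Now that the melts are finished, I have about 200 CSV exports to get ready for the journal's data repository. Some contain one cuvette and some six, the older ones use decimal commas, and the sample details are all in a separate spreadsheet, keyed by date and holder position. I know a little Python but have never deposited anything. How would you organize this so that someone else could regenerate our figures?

I'd deposit the untouched exports, one tidy dataset and scripts that rebuild everything.

1. Check the repository's requirements, then create raw, processed, scripts and figures folders.
2. Save the spreadsheet as samples.csv, with one row per melt, adding a unique ID, source filename, figure and any exclusion reason. Use YYYY-MM-DD dates.
3. Read the exports with pandas, using decimal="," (and probably sep=";") for older files. Reshape to one reading per row.
4. Merge on date and position with how="left" and validate="many_to_one". Check for unmatched rows and days with multiple runs.
5. Write a second script that fits the curves and draws the figures.
6. Add a licence and a README covering units, methods, package versions and commands.

Before uploading, have a colleague regenerate the figures using only the README.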